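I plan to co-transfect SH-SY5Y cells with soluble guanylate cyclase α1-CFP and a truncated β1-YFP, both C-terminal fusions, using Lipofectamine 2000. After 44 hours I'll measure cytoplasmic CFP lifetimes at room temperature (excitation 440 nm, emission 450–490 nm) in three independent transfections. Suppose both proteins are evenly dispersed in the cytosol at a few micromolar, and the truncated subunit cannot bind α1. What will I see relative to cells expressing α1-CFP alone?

With both fluorophores sharing the cytosol, the thing to consider is bystander FRET, in which unbound YFP happens to lie close enough to quench CFP. The Förster radius for this pair is about 5 nm, and randomly distributed acceptors need to approach millimolar concentrations to quench substantially over that distance. At a few micromolar, molecules are roughly 70–100 nm apart, and the expected transfer efficiency is of the order of 0.1%. That would shorten the lifetime by a few picoseconds, well below ordinary cell-to-cell variation. Diffusion adds almost nothing, because a protein moves less than a nanometre while CFP is excited. Confinement to a membrane or aggregates could make chance proximity important, but your proteins are evenly dispersed.

You should therefore see essentially the same CFP lifetime as in cells expressing α1-CFP alone, with an apparent FRET efficiency indistinguishable from zero across the three transfections. The mean will probably be roughly 2.3–3 ns, depending on the CFP variant and how you fit the decay. ECFP has a multiexponential decay even on its own, so a short component may appear in both groups, but co-expression should not increase its share. Your 450–490 nm window excludes virtually all YFP emission, and room temperature affects both groups equally. The lifetime maps should look alike, with no appreciable shortening in the cells that express more β1-YFP.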